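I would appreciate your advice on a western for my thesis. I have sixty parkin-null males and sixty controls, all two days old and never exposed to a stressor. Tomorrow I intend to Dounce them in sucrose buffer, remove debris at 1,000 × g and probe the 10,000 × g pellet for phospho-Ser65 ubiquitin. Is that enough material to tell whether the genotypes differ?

The signal in these mutants arises as damaged muscle mitochondria linger, swell and accumulate phosphorylated ubiquitin. Such organelles probably end up in the fractions you would discard, so your final pellets could look deceptively alike, however many flies you use.

Lyse the animals whole instead. Split each genotype into three groups of twenty, and bead-beat each in 180 µL of cold RIPA plus protease and phosphatase inhibitors. Let the membranes dissolve on ice for ten minutes before two 21,000 × g spins. Blot 30 µg of supernatant protein and quantify against total-protein staining.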